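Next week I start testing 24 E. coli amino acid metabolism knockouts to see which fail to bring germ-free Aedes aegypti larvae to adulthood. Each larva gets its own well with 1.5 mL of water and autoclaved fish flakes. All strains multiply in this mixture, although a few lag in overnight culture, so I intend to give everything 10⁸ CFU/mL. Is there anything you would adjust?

Start every strain near 10³ CFU/mL, after confirming that wild type reliably yields adults there. Include 15 µL of a washed 10⁵ CFU/mL suspension in each 1.5 mL well. Your planned dose can make a seriously deficient mutant look entirely normal, probably because larvae feed on the broth-grown cells. Address the lagging strains by counting CFU in water over time and in washed larvae. Fewer adults despite normal counts suggests a metabolic contribution, while low counts warrant intermediate doses. Keep 10⁸ CFU/mL as a rescue arm, which also checks this sparsely tested effect in your strains.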